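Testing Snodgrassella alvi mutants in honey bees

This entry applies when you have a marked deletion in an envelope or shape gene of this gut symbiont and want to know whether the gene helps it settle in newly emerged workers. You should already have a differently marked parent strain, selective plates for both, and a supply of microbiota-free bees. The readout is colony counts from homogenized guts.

1. Image both strains during exponential growth and in stationary phase, using the inoculum medium. Shape defects can vanish when growth stops, and medium affects their severity.

2. Prepare two mixtures, one with both strains exponential and one with both stationary, timing harvests from each strain's growth curve. This is the essential step, because resting cells can conceal a large defect even if they later divide in the host.

3. Equalize viable doses and handling, then plate and image the mixtures as fed. Optical density misjudges oddly shaped cells.

4. For each bee, divide the recovered mutant-to-parent ratio by that of its own inoculum. Compare the logs of these indices between groups to test for a phase effect.

5. Compete both mixtures in broth as well, to reveal general growth or handling costs.

6. Report each index with its phase and sampling time. Conclude that the gene contributes little under those conditions only if both are near one. Evidence for masking is slim and comes from mice, so let your own comparison decide for bees.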